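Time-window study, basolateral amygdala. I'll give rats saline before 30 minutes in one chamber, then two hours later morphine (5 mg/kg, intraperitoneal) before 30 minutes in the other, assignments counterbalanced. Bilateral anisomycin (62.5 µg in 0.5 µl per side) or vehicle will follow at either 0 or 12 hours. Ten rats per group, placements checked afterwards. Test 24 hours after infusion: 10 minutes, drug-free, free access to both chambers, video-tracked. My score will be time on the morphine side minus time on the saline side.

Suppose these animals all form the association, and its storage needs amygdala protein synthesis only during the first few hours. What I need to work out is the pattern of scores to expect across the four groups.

Morphine supplies an internal state as well as a reward, so a memory formed under it might be harder to retrieve drug-free. To mislead here, that effect would have to erase preference in the controls or act selectively on one group. Morphine place preference is routinely expressed drug-free, however, and all four groups undergo the same change of state. State dependence might trim every score, but it would not single out early anisomycin. Saline injection and handling accompany both chambers, giving saline first avoids morphine carryover, and counterbalancing deals with floor and wall preferences.

The infusion also does more than inhibit translation. Anisomycin can disturb local neural activity and cause malaise, which at 0 hours could become attached to the morphine chamber. That would have to cancel the morphine reward to imitate amnesia, which is less likely with a small local dose given after removal from the chamber, although a clearly negative score would suggest it. Lasting impairment would also show in the 12-hour group, tested at the same interval after infusion. The acid normally used to dissolve the drug is unimportant once neutralised, and 0.5 µl is a standard volume whose mechanical effects, like those of cannulation and restraint, are shared with vehicle controls.

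Finally, the late groups are tested about 36 hours after conditioning rather than 24, and at a different time of day. A consolidated preference should easily survive that extra interval, and each anisomycin group has its own time-matched vehicle comparison.

The expected pattern is therefore clearly positive scores, of broadly similar size, in both vehicle groups and the 12-hour anisomycin group, with the 0-hour anisomycin group near zero or markedly reduced. Immediate infusion falls within the period when storage needs new protein, whereas the 12-hour infusion comes after it has closed. This should appear as a treatment-by-time interaction, with anisomycin below vehicle only at 0 hours.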